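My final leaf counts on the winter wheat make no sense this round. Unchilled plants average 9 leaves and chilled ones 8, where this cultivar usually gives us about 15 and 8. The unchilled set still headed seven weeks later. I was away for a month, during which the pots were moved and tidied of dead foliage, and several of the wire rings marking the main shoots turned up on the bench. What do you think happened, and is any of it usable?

The unchilled plants were almost certainly undercounted. Seven extra weeks fits the usual six or seven extra leaves, so vernalization seems to have worked normally. Their oldest leaves probably died and were tidied away, leaving you counting only the survivors. Some rings may also have been lost or put back on tillers, which make fewer leaves than the main shoot. The chilled plants, finishing earlier with fewer leaves, were less exposed to either error.

Ask whoever tidied what they removed and whether they replaced any rings. Then wash out a few unchilled plants, trace the main shoot to the seed remnant and seminal roots, and count sheath remains and nodes under a lens. The basal nodes are crowded, so treat these counts as estimates. If a ring stayed on a recorded leaf number, you can count on from it exactly.

The heading dates are usable, provided the labels stayed with the pots and both sets had similar conditions after the move. The chilled counts are probably sound, but check them against your earlier notes. Report unchilled counts you cannot reconstruct as missing, and repeat only if leaf number itself is essential.

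Next time, dot every third main shoot leaf with a paint pen and record counts weekly, so that losing old leaves costs you nothing.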